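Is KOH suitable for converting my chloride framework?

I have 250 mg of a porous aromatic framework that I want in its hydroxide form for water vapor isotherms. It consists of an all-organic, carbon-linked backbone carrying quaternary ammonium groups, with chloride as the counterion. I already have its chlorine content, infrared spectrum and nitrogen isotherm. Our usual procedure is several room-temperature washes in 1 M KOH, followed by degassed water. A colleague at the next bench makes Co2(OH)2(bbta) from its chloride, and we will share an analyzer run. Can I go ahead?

Yes, your usual procedure is the right choice.

Strong base becomes a concern when it can take a metal out of a framework and deposit it as a hydroxide. That is the probable reason KOH can contaminate your colleague's material with Co(OH)2. For Co2Cl2(bbta), the gentler route is 1 M aqueous ammonia, 1 mL per mg, in three fresh portions lasting a day apiece at room temperature. Findings on that system are not uniform among labs, so your colleague should examine the product by diffraction.

Your backbone is entirely organic, so there is no metal to lose and no metal hydroxide can form from it. Switching to ammonia would only make your exchange less efficient, because quaternary ammonium sites generally prefer chloride and a high hydroxide concentration helps displace it.

Keep washing with fresh KOH until a portion of the filtrate, acidified with nitric acid, stays clear with silver nitrate. Rinse out the excess base, protect the solid from atmospheric carbon dioxide, and dry it gently. Then repeat the chlorine analysis and collect your isotherms.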